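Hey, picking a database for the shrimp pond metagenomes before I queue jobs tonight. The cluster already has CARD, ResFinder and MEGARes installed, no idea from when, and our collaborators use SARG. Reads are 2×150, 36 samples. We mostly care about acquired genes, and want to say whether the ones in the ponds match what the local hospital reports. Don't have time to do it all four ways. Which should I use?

Use ResFinder, but download a fresh copy tonight. It focuses on acquired genes, and its names generally match those clinical labs report. The database is tiny, so cloning resfinder_db into your own directory and indexing it takes minutes. Record the commit and date.

Trim with fastp, then map the paired reads with KMA, which is built to handle closely related references. I'd start by calling a gene present at 90% or greater identity over the aligned region and at least 60% of its length covered, then check that the conclusions hold at 80% coverage. Keep the unfiltered output and turn on KMA's -ef option for fragment counts, so you can change thresholds without remapping. Normalise for gene length and sequencing depth, ideally using bacterial reads because algae and shrimp DNA can vary between ponds. Run one sample to completion before queuing the other 35.

Compare with the hospital at the level of gene families or close allele groups. Reads of 150 bases often can't separate alleles, which matters when a base or two distinguishes an ordinary TEM from an ESBL. For important overlaps, assemble those samples afterwards and inspect the full gene and its neighbours. A shared name shows that the gene occurs in both places, while evidence of a link needs hospital sequences too. Ask now whether they have genes, genomes or only susceptibility results, since the last would limit you to a loose comparison by drug class.

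SARG is the better choice if your abundances must sit directly beside your collaborators', in which case use their ARGs-OAP version and settings. You could also send them the trimmed reads later. CARD is preferable for broader mechanisms, including intrinsic resistance, and MEGARes is useful if metals and biocides become part of the question. If you do use CARD, trace hits to their full-length alleles before comparing names, because partial entries can hide a hospital match (in v3.1.4, OXA-33 and OXA-140 are shortened copies of OXA-4).

If the cluster blocks downloads, copy ResFinder over from your laptop. Failing that, run the installed version, after checking that it contains the genes on the hospital's list.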